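How often do I name something from its silhouette? I have been reading about Leucocytozoon, a bird parasite. Many small stages can pack a blood vessel and resemble one giant encapsulated stage, with the vessel wall posing as the capsule. Muscle staining and vascular anatomy help separate them.

Bone grafts grown from cells in gel offer another example. Their round holes look like marrow fat, yet can fail both fat stains, and are probably leftover gel. In both cases, a familiar shape has a second source.

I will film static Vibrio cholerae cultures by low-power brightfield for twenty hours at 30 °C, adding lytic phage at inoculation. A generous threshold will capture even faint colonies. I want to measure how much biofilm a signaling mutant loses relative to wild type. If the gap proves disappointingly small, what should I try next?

I would be classifying dark patches without knowing what holds them together, and such counts swell whenever something else casts the same shadow. My counterpart to the packed vessel or empty hole is the large aggregate that matrix-deficient cells can form after lysis. Wild type lacks these, so the inflation would fall on the mutant and narrow my gap.

Loosening the threshold to catch more colonies would therefore be the wrong move. Fortunately, I can grow the mimic by itself. I will run a matrix-null strain with and without phage throughout, then set an upper area limit that removes its aggregates but spares mature wild-type colonies. Every well gets that limit. Finally, I will check the ranking with a matrix stain, since a filter tuned against mutant objects cannot itself prove a defect.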